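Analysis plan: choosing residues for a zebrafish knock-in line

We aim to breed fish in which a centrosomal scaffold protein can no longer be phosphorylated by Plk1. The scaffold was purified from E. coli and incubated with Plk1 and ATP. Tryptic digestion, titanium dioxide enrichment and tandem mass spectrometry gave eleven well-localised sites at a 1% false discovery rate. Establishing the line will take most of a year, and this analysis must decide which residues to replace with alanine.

A hasty design would mutate all eleven residues, possibly including several that Plk1 never touched. Bacterially made protein can yield phosphosites without added kinase, and these come and go between runs. We will therefore incubate one scaffold batch with ATP, with and without Plk1, at least in triplicate, keeping digestion, enrichment and measurement identical. Only sites whose normalised peak areas rise reproducibly above the controls will become candidates, pending evidence in cells. Because background varies between laboratories, we will measure ours before ordering constructs.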